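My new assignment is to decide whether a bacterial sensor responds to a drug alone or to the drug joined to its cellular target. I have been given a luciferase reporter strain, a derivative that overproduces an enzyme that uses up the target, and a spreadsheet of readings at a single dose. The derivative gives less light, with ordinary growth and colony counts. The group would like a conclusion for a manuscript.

Readings like these arise in two stages. Drug and target form a complex, at roughly [drug][target]/Kd when occupancy is low, and the cell turns whatever it senses into light. Extra enzyme could alter either stage. It can cost half the output nonspecifically without hurting viability, so my spreadsheet settles nothing. What I need is a change in the dose required.

First, I'll push the target upward by deleting its main consuming enzyme, which may be cleaner than draining it. If there is a pathway model, I'll use it to pick a change that spares nearby intermediates.

Next, I'll titrate the drug below inhibitory levels, to saturation if I can, and record light per OD at an early steady state. Thirty minutes is a starting guess. Untreated wells will tell me whether accumulated target signals by itself.

Then I'll compare the unscaled plateaus, set each strain's minimum to 0 and maximum to 100, and fit y = 100/(1 + (EC50/dose)^h). Here EC50 is the half-maximal dose and h is the slope. I'll calculate F = [(SS1 − SS2)/(df1 − df2)]/(SS2/df2), using residual sums of squares and degrees of freedom from the shared-EC50 fit (1) and the separate fits (2).

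The step I cannot skip is repeating everything with a drug that activates this sensor through another target, and with a related sensor. A catalytically dead enzyme won't substitute, because the catalysis may be what upsets the pathway. Severe depletion could also lower a plateau, so I need those controls to tell the explanations apart.

Finally, I'll complement the deletion and, if the sensor controls its own expression, retest it under an independent promoter.

A displaced curve of the same shape, with untouched controls, would support target dependence without proving binding. Lower plateaus across drugs, with scaled curves that coincide, would indicate a general effect.

The supporting evidence is limited and other groups' findings vary. Some pools barely budge, so I should check that mine does before trusting a negative result.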